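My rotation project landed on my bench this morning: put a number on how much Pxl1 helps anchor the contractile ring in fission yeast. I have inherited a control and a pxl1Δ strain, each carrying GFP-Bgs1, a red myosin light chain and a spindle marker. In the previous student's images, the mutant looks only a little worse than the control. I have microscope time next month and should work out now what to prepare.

Most people would image the two inherited strains and subtract, trusting the shared markers to cancel. That would probably give me too small a number. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, while the control's septa are centered anyway. These rings slide until primary septum appears, so a more active or stable Bgs1 might compensate for poor anchoring, though that is unproven.

My most important job is therefore to obtain the same pair with untagged Bgs1.

1. I will grow all four strains together, keeping other markers identical, and stain with Calcofluor White so that scoring does not depend on GFP.
2. I will measure cell length L and the distance d from septum to nearest tip. Percent offset is 100 × (L/2 − d)/L. I will report its distribution and the fraction above 10%, and count singly septated and multiseptated cells separately. Without the tag, I expect roughly a third of mutant septa beyond that cutoff and nearly half of the cells septated.
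3. My headline number will come from the untagged pair. Tag bias is (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across replicate cultures. For defect frequencies, a negative value means suppression and a positive one means aggravation.
4. To confirm sliding, I will film the ring about every three minutes from spindle appearance, leaving Bgs1 untagged. I must also check the myosin and spindle markers against a mutant with no fusions. Cdc15-GFP is out, since it is lethal with pxl1Δ.

The evidence for suppression comes from one construct, so I cannot borrow a correction factor. If the crosses are late, I will say that Pxl1 contributes to anchoring and that our GFP-Bgs1 measurement probably underestimates how much.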